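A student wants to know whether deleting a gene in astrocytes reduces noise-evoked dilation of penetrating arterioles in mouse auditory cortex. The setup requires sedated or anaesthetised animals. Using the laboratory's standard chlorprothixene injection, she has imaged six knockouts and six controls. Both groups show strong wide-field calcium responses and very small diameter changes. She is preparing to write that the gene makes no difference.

She should repeat the comparison under about 1% isoflurane, with no chlorprothixene.

**Why can the present data not settle the question?**

Chlorprothixene can nearly abolish arteriolar dilation while wide-field calcium responses appear healthy. With controls barely responding, a knockout deficit has no room to show. Longer sounds will not rescue the response, and adding isoflurane to the sedative may leave the suppression in place.

**How should she collect the new data?**

She should induce briefly, hold both genotypes at the same dose, and wait for stable resting diameters. Light isoflurane preserves or enhances dilation, but blunting is reported beyond about 1.5%. She should match vessel size and depth, play 2 seconds of 80 dB white noise, and use pilot traces to allow for the delayed peak. Trial averages give percentage dilation as 100 × (peak − baseline) / baseline.

**What must she verify before interpreting them?**

Control dilation must clearly exceed silent-trial fluctuations. The supporting evidence is sparse and not consistent across labs, so her own pilot has to establish this.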